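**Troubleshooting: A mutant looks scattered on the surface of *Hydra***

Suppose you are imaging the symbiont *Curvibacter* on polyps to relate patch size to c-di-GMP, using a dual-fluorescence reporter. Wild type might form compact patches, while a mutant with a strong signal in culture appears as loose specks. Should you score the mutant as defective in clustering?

Test the construct before scoring the mutant. The sensor pFY4535 disrupts aggregation of high-c-di-GMP *Vibrio fischeri* in squid, though such an effect isn't established in *Hydra*. Give separate polyps GFP-only versions of every strain, keeping dose and timing equal, and compare patch area, number and compactness across enough polyps to see their natural range. If both mutant versions scatter, score the defect. If they differ, add a constitutive mCherry version. Should the reporter version alone scatter, withhold its host c-di-GMP value and score clustering from the plain labels.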